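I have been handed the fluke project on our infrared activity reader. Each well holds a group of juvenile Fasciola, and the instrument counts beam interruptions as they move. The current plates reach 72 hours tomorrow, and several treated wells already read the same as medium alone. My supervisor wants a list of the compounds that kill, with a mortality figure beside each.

What does a flat trace tell me? It says that nothing is disturbing the beam, which is equally true of a paralysed fluke and a dead one. I thought of trusting just the most potent hits, but juveniles can lie alive for days at around a thousand times a motility IC50. Another run would leave the same question open.

So I must keep these plates and have dyes ready tomorrow. After the final read, I will give the flukes three washes in 37°C phosphate-buffered saline, then 20 minutes in the dark at 37°C with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL). I will image both colours, checking that solvent wells are green and a killed control is red.

My mortality figure will be 100 × red-only flukes / flukes examined, with counts, replicates and ambiguous individuals shown. Beam counts, relative to same-day solvent wells, go under "motility inhibition". Still, green flukes are "immobilised but viable at 72 hours". If the staining fails, I will write "not determined" for mortality.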